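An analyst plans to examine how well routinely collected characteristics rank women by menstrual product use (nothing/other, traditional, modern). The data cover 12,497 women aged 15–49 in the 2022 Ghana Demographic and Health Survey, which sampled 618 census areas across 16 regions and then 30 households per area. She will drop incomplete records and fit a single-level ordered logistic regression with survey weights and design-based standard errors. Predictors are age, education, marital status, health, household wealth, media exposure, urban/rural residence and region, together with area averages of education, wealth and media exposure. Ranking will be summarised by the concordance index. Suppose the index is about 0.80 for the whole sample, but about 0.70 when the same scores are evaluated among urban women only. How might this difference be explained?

It helps to think about which pairs of women are being compared. The concordance index asks how often, for two women in different outcome categories, the model puts them in the right order. The national sample includes many easy pairs, such as a wealthy, educated city resident and a poor rural woman with little schooling. Restricting to urban women removes those pairs. Residence no longer distinguishes anyone, and wealth, education, media exposure and their area averages generally vary less, so the scores sit closer together.

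You might wonder whether omitting a cluster random effect is responsible, since neighbours share shops, prices and customs. That omission mainly shrinks the coefficients by a roughly common factor, which leaves the ranking almost unchanged, and the design-based standard errors already handle the dependence. To cost 0.10 in concordance, it would have to reorder urban women substantially, which is unlikely with region and area averages already included. Adding fitted cluster effects could raise the apparent index, but it would do so by using local outcomes, which goes beyond ranking from routine characteristics.

Another possibility is that the predictors act differently in cities, so that the pooled coefficients suit urban women poorly. That may contribute a little, but urban women should make up roughly half the sample and strongly influence the fit, and wealth and education probably point the same way in both settings. Refitting among urban women would probably recover only a small part of the gap.

The likeliest explanation is therefore a narrower case mix. Part of the 0.80 comes from separating urban from rural women and the socioeconomic extremes, while 0.70 reflects the harder task of ranking women who are more alike. The drop does not by itself indicate a faulty model. I would report both figures, with the spread of scores in each group, and use 0.70 to describe performance in an urban setting.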